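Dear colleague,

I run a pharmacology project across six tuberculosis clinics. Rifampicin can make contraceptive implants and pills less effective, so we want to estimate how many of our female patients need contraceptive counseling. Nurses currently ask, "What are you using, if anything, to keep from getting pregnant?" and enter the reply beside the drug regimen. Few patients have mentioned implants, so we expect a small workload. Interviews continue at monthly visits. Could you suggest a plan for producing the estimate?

Dear colleague,

Please change the interview before sizing the service. Volunteered answers can miss considerable modern contraception. In some settings, reported implant and injectable use doubles when those methods are named, so your low count may omit the very patients you need to reach.

1. Ask your open question about a stated period, such as the past month, and save the reply.
2. Have the nurse describe every method not mentioned and ask about that same period. For example: "Some women have small rods placed under the skin of the arm. Have you had these in place during the past month?" Above all, ask every patient, even if she denied use or already named something.
3. Put prompted answers in separate fields. Decide beforehand that withdrawal and periodic abstinence count as traditional, and have your pharmacist flag the methods affected by rifampicin.
4. Calculate the shares using modern only (M), traditional only (T), both (C) and neither, before and after prompting. Weight them if patients were sampled unequally.
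5. Report the modern gain, ΔM + ΔC, in percentage points. Give the traditional gain under both most-effective-method coding (ΔT) and any-use coding (ΔT + ΔC). Expect the modern gain to exceed the first and perhaps rival the second. Make any-use coding primary, since you need every exposure.
6. Verify that nonuse declines by ΔM + ΔC + ΔT, and cross-tabulate to distinguish newly found users from those disclosing a second method.
7. Multiply the share reporting any flagged method after prompting by the number of women taking rifampicin. Refer each such patient for counseling.

Research groups have had mixed results with prompting, and your patients may respond differently from general survey samples. Pilot it and review each method by clinic. Because prompted answers can include false positives, follow up large increases by comparing nurses and obtaining insertion or injection dates.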